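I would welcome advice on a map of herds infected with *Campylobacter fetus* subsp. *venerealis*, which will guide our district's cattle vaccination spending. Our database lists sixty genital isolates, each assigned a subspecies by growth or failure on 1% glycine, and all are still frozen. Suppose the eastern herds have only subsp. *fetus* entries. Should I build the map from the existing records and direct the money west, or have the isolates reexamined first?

Have them reexamined, because the apparently unaffected east depends entirely on a plate that both subspecies can grow on. Subsp. *venerealis*, including biovar intermedius, can tolerate 1% glycine. With little evidence and no established frequency, you cannot fix the map with a correction factor. Intermedius is the type most often mislabeled as *fetus*, possibly through tolerance, though medium, inoculum or plate reading could also be responsible.

Mark all sixty records as presumptive and submit the isolates for genotyping, starting with those called *fetus*. Use ISCfe1 to indicate *venerealis*, then *tcyB* to separate intermedius, which has it, from classical strains, which lack it. Either marker occasionally misleads, so use genome phylogeny where results conflict.

A laboratory limited to biochemistry could check several glycine concentrations against genotyped controls on its own medium, first trying growth above 1.1% as the requirement for *fetus*. That is not a demonstrated improvement, and it can err in both directions.

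Show the eastern herds as unresolved for now, and allocate the money from the genetically confirmed map.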